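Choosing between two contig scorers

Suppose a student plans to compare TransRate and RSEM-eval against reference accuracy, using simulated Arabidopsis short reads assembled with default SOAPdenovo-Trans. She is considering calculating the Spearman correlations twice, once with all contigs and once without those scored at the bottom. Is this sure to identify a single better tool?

No. It reveals whether the winner depends on those contigs, and the two answers may disagree. It is still necessary. In such assemblies, the bottom group includes accurate contigs and puts RSEM-eval behind, so a lone overall correlation hides a reversal.

Begin by flagging minimum TransRate scores and RSEM-eval scores of zero or less, and confirm these trial boundaries on plots. Exclude anything flagged from both tools' second calculation. That calculation selects on the tested scores and must never appear alone. When the ranking or margin changes, publish both results and conclude that the comparison depends on the bottom-scored contigs.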